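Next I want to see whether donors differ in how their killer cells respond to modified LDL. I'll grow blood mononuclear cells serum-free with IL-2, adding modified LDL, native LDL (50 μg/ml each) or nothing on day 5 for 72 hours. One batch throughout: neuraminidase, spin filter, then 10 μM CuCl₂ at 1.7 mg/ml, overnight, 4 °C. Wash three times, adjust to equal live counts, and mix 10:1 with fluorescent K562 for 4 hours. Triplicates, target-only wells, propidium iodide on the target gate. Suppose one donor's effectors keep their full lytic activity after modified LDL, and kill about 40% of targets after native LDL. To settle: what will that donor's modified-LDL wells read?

The assay counts K562 that have become permeable to propidium iodide, so what matters is how many working killers reach the wells and whether anything else harms the targets. Oxidized LDL can be toxic, especially without serum, and dead effectors could pass for inhibited ones. However, you equalize live counts after treatment, so general cell loss costs you yield without changing the ratio, and dead effectors fall outside the fluorescent target gate. To pull killing down appreciably, the preparation would have to remove a substantial share of the killers while sparing the other mononuclear cells. Copper treatment overnight at 4 °C should oxidize LDL this concentrated only mildly, so that is unlikely at 50 μg/ml.

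Carryover could push the other way, since copper or oxidized lipid might damage K562, and neuraminidase surviving the spin filter might make them easier to kill. But the 34-fold dilution leaves only about 0.3 μM copper in culture, and three washes cut soluble material by further orders of magnitude before the targets arrive.

That donor's modified-LDL wells should read about 40% killing, matching the native-LDL wells within replicate scatter, with the same target-only background correction applied to both.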